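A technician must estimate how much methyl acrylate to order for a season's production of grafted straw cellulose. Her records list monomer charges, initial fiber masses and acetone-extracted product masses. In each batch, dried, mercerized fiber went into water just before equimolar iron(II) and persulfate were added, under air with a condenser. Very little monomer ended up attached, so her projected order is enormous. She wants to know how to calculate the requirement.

Attached mass equals the number of grafted chains times their average mass. Chains start only at sites the reagents can reach, and drying probably closes off most of these. Her records therefore likely reflect poor access, which removing oxygen cannot restore. Reswelling can increase attachment more than tenfold.

She should stir 0.5 g in 100 mL of room-temperature water for 24 hours, then react it there as before. Because straw may behave differently, she should replicate against unsoaked portions and lengthen soaking until gains plateau. Monomer required then equals target attached mass × (monomer charged / mass gained), using the soaked batches.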